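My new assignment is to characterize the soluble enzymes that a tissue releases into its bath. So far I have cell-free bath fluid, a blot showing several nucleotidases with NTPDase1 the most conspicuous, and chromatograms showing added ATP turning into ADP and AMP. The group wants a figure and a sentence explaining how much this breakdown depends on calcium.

Consecutive reactions in an enzyme mixture can respond oppositely to the same ion. With magnesium retained, EGTA can hasten ATP loss while halting ADP removal, so ADP builds up. NTPDase1's tolerance of either ion would never lead me to predict that. I therefore need one reaction started with ATP and another started with ADP, each in normal buffer and in calcium-free magnesium/EGTA buffer. I will compare substrate time courses and write a conclusion for each step. Findings elsewhere are inconsistent, so my own curves must settle whether this happens here.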